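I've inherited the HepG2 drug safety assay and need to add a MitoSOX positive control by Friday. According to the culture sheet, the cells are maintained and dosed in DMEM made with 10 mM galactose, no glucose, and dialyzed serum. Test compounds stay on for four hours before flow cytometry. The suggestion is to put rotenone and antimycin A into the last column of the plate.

Is there a reason that wouldn't work? The failure I know of involves glycolytic tumor cells with glucose on hand. They can sit in both inhibitors for hours with little change in MitoSOX, yet respond strongly when glucose is withdrawn as well. These cultures already live without glucose and rely heavily on respiration, so I have nothing to withdraw. I'll dose in their usual medium.

I'll use 0.5 µM rotenone with 1, 10 or 100 µM antimycin A, plus matched solvent wells. After treatment come 30 minutes in 5 µM MitoSOX, a wash, and prompt acquisition with a compatible viability dye.

Blocking respiration could kill galactose-grown cells quickly, so I'll take an early sample as well as the four-hour one. I want the lowest dose and shortest exposure that clearly move the live-cell median.

Labs don't all see the same dependence on medium, and I can't assume any particular shift. The first plate will tell me whether the control separates from solvent.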